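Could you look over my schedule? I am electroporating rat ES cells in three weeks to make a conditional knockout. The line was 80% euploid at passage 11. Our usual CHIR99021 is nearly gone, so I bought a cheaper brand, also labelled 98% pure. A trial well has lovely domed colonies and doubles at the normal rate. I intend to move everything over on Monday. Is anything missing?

The change of brand is what matters here. Another supplier's CHIR99021 can double aneuploidy, or worse, in about three passages while colonies look perfect. How often suppliers differ is unknown, so test yours.

Freeze your working stock before Monday and reorder the old product. Split one karyotyped vial into media differing only in inhibitor source. After at least three passages, G-band about 55 metaphases per culture. Switch only if the new culture meets your injection threshold and the 95% interval for the euploidy difference rules out a loss you cannot accept. Otherwise, electroporate unexposed cells using the original brand.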